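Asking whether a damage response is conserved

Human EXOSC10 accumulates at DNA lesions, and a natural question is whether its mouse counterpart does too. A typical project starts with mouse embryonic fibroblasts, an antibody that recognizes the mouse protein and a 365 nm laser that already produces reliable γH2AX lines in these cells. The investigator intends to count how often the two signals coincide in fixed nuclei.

An apparent species difference can arise simply because the protein is hard to see outside nucleoli. Stain undamaged fibroblasts first. If nucleoli dominate, direct irradiation is likely to undercount recruitment, and EXOSC10 should be released beforehand by inhibiting RNA polymerase I.

The starting treatment is 40 nM actinomycin D for one hour. Its support is qualitative and comes from HeLa cells, so titrate in fibroblasts to the lowest dose that dims nucleoli and brightens the nucleoplasm. Overshooting can create another false negative, because recruitment appears to require polymerase II. Use ethynyl uridine to check that nucleoplasmic RNA synthesis survives.

Sensitize overnight with 10 µM BrdU, give the chosen dose for the final hour, irradiate, and fix 30 minutes later. After co-staining, determine the percentage of γH2AX lines carrying EXOSC10 in 20–30 cells per preparation, over three experiments. Include a drug-only dish for background damage and a laser-only dish for comparison. Compare mouse with human cells only when their nucleolar release is equivalent.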